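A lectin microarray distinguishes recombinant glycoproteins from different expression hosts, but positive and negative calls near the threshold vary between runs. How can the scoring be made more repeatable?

The biggest gain usually comes from normalising each run to a shared reference and replacing the single cutoff with positive, negative and indeterminate zones. Signals sitting on a hard threshold will always flip sometimes.

- Print at least triplicate spots, subtract local background and take the median. Keep scanner settings fixed and exclude saturated spots.
- Put aliquots of one reference mixture, covering all the informative lectins, on every slide, and score log ratios against it. Hold protein concentration and labelling ratio constant.
- Set each lectin's threshold from known negatives across several runs, for example their mean plus three standard deviations. A multiple of one control reading passes that control's noise into every call. Yeast-made proteins can bind ECL, GSL-1 and EEL despite lacking galactose, inflating those thresholds. Not all do, so check that yours read near background before using them as negatives.
- Call anything within about two between-run standard deviations of the threshold indeterminate, and repeat it at two or three concentrations.
- Reject runs whose controls fall outside preset limits.

To locate the variation, run the same few samples on duplicate slides over three days. Whole slides shifting together points to labelling, washing or scanning. One lectin drifting suggests lost activity or a print lot difference, while scattered replicates suggest spotting problems.

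If the aim is to identify the host, classify on the whole continuous profile, for instance by correlation with known standards, so that one borderline lectin cannot decide the result. Fix the rules first, then test them on fresh runs.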